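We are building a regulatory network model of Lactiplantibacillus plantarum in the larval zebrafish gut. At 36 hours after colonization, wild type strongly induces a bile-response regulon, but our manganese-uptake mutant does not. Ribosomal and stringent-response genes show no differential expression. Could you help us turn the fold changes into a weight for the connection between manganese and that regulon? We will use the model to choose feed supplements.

The usual approach is to fit the weight to the mutant's fold changes, but that assigns the entire difference to specific regulation. A quiescent mutant would miss any induced regulon, giving your model a false connection. Your unchanged genes cannot exclude this, because relative RNA levels may look normal after synthesis has stalled.

Before fitting, give each strain a fluorescent reporter with an unrelated inducer and check it in culture. Pulse one group of larvae soon after colonization, to establish delivery and reporter function, and another at 36 hours. Include vehicle groups, and use the shortest pulse that works clearly in wild type. For each replicate, calculate cells above the vehicle threshold divided by all independently labeled bacteria. Obtain viable counts too.

If living mutants lose responsiveness while wild type retains it, leave the connection out. If both retain it, investigate regulation or differing gut locations before assigning a weight. If wild type stays dark, fix the assay. This concern rests on one species in macrophages, so let your larvae settle it.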